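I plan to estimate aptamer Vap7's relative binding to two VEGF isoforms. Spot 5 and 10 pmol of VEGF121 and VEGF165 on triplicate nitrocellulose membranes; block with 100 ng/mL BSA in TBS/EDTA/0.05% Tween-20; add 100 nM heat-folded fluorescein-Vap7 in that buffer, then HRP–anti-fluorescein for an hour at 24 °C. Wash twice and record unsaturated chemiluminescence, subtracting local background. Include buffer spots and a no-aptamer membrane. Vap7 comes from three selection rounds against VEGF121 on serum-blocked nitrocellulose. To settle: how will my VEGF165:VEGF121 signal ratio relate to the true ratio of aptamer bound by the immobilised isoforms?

The obvious reading is that the signal ratio tracks the ratio of bound aptamer, because both isoforms are probed with the same labelled molecule and detected together without saturation.

Selection on serum-blocked nitrocellulose could, however, have favoured sequences that stick to albumin or adsorbed protein. BSA at 100 ng/mL is only about 1.5 nM, too little to sequester much of the 100 nM aptamer. Binding to BSA on the membrane would give a broad background, which appears at the buffer spots and is removed by local subtraction. The no-aptamer membrane reveals any direct antibody binding. A general affinity for protein would affect why Vap7 binds the VEGF spots, but aptamer held there still counts as bound by that isoform, which is the quantity being estimated.

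The obvious reading holds. With spots clearly above background and signal rising from 5 to 10 pmol, the VEGF165:VEGF121 signal ratio at matched loading should approximate the true ratio of aptamer retained by the immobilised isoforms, within the scatter of the triplicates.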